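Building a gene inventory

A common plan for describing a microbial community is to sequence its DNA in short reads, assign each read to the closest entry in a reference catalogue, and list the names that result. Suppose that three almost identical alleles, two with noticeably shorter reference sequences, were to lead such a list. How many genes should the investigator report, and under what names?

Three names can represent one gene, because short reads match nearly identical references equally and a single retained hit hides the tie. Align the references with their family and trace the short entries to full-length alleles. Assembly is a usable means of confirmation.

A name reached only by tracing remains a hypothesis. Pass simulated reads from that allele and each close relative through the pipeline separately, and try merging the short entries into it only if it alone produces their labels. Report the family unless a complete gene or reads spanning distinguishing positions identify an allele.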